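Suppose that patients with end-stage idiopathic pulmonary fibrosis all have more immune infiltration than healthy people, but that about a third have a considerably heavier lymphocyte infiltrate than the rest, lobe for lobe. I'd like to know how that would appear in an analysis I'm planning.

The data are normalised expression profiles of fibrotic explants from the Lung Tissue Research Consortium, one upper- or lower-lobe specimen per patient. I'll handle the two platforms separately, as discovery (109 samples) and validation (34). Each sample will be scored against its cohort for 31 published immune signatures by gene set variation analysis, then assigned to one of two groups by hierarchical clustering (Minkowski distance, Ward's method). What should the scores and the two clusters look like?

Gene set variation analysis places each gene's expression relative to the other samples in the cohort, then asks whether a signature's genes sit collectively high or low. With only fibrotic lungs included, the infiltration that everyone shares becomes the baseline, and scores spread around zero.

Your heavily infiltrated third should therefore score positively across the T-cell, B-cell and cytotoxic signatures, which will tend to move together. The rest should score near or below zero, despite having more infiltrate than healthy lungs. Myeloid signatures may separate less clearly.

Lower lobes are usually more fibrotic, so could the clusters simply track the lobe sampled? That would require a lobe effect across many immune signatures rivalling the considerable difference between patients. In end-stage explants both lobes are generally diseased, and your difference holds within each, so lobe should mostly add scatter and move a few borderline samples.

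Expect Ward's method to give a smaller lymphocyte-high cluster and a larger lymphocyte-low one, each containing both lobes: roughly 36 versus 73 in discovery and, less precisely, 11 versus 23 in validation.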